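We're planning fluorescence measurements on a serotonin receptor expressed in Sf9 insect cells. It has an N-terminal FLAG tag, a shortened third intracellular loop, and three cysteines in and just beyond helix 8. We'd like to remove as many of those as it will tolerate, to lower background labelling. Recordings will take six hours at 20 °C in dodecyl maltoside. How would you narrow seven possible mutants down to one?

What a protein will tolerate depends on where you put it, and yours will be made in one environment and measured in another. Contacts that are redundant in the first can become essential in the second, so a selection made before the transfer may favour the wrong variant.

Insect cells can palmitoylate cysteines near helix 8, and a membrane screen might let you discard one that matters in micelles. In the cannabinoid receptor CB2, losing the palmitoylation site can leave membrane stability intact while sharply reducing stability in detergent. A neighbouring mutant that looks poor in membranes can purify nearly as stable as wild type. The mechanism is unproven, and for your receptor and detergent this is only a suspicion.

To settle it, purify wild type and every functional mutant into your recording buffer at small scale, with identical ligand and additives. Find a temperature at which wild type decays measurably, and rank the mutants by retained activity there. Map acylation by tandem mass spectrometry, omitting reduction and alkylation and searching for 238.23 Da on cysteine. Preserve any mapped site, choose among the remaining mutants from the detergent results, and test your choice for six hours at 20 °C.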